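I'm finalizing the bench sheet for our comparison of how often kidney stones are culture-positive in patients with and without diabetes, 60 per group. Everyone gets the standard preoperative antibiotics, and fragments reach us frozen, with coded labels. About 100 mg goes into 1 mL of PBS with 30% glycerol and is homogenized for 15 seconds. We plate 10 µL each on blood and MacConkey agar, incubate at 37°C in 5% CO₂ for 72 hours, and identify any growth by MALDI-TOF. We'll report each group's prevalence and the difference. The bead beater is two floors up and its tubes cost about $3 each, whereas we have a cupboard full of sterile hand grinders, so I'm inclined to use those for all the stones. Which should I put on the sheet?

Using hand grinders for every stone sounds fair, and your coded labels stop anyone from grinding harder for one group. Antibiotics and freezing may reduce recovery, but both groups get them whichever tool you choose. They do matter in one respect, though: antibiotics reach surface bacteria most easily, so the survivors may be disproportionately inside the stone.

Those organisms either get released into the liquid or stay in grit that sinks and never enters the pipette. Each 10 µL plating represents only about 1 mg of stone, so incomplete release could turn a lightly colonized stone negative. Seventy-two hours of incubation and MALDI-TOF cannot recover what stayed in the tube.

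Would that loss at least be equal between groups? I can't assume so. Fifteen seconds by hand may powder a crumbly stone and merely chip a hard one, such as calcium oxalate monohydrate. Diabetes is associated with acidic urine and more uric acid stones, so your groups may well differ in how their stones break. Identical handling could therefore give unequal sensitivity, creating or hiding a difference that blinding would not correct. I can't predict its size, but even equal losses would understate both prevalences.

The bead beater could kill bacteria by heat or shear, but that is mainly a concern with longer runs and fine lysis beads. A short burst with large beads should do little harm, and closed tubes also limit contamination and travel upstairs easily. For 120 stones they cost about $360, which is modest against specimens you cannot collect again.

Put the bead beater on the sheet for all stones. I'm fairly confident it is the safer choice, although hand grinding has not been shown to bias your result. Before starting, confirm on a spare hard fragment that your beads and speed pulverize it in 15 seconds, and then fix those settings for the study.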